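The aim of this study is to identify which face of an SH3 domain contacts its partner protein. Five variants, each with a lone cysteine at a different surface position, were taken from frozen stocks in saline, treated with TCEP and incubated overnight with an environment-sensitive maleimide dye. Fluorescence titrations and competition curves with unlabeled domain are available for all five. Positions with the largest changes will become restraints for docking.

Each titration reflects wherever the dye ended up. A free cysteine captures maleimide quickly, whereas one locked in a disulfide dimer during storage captures none, and TCEP does not always release it. Overnight, lysines react too. Such conjugates can show competable binding, so differences among variants could reflect labeling chemistry and misdirect docking.

We will therefore qualify every variant before assigning restraints.

First, nonreducing SDS-PAGE will compare untreated stock, TCEP treatment, and 10 mM DTT for 30 minutes at room temperature. TCEP resistance is documented for cytochrome b5, and these gels will show whether it occurs here.

Second, existing conjugates will undergo trypsin digestion and tandem mass spectrometry, with dye and its hydrolyzed form permitted on cysteine, lysine and the amino terminus. Inclusion requires about one dye per molecule, confined to cysteine.

Failing variants will be reduced to gel-confirmed monomer, thoroughly desalted, and immediately relabeled with fivefold dye for two hours at room temperature and pH 7.4. They will enter the docking only after repeat mapping and titration.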